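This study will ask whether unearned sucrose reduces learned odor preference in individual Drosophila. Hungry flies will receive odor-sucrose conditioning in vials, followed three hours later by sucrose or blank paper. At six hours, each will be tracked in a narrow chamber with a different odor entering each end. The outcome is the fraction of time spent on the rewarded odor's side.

The primary contrast will be sucrose minus blank, using training-batch means. Both five-minute treatments will take place in housing-style agar vials without added odor. Conditioning in vials is no reason to move elsewhere, because vial exposure works whether or not training occurred there.

Delivering sugar inside the apparatus would be convenient but risks a false negative, as memory withstands sucrose given in a T-maze or with a novel odor. Our chambers are unvalidated and the evidence comes from a single laboratory, so any chamber-fed flies will be analyzed separately against the vial groups.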